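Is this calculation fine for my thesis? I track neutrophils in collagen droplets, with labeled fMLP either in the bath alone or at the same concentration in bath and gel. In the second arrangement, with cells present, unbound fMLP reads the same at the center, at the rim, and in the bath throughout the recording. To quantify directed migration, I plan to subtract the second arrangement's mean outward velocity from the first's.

A quick subtraction would understate chemotaxis if the control concealed an outward gradient. That might happen when equal amounts are added but collagen binds some attractant, lowering the free concentration inside.

You, however, measured unbound fMLP and found it even across gel and bath, with cells present, for the whole recording. Your control has no such gradient, so go ahead. For each donor, calculate v(bath only) − v(bath and gel), where v is mean outward velocity over the same window and frame interval. Report the average difference with its confidence interval across donors.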